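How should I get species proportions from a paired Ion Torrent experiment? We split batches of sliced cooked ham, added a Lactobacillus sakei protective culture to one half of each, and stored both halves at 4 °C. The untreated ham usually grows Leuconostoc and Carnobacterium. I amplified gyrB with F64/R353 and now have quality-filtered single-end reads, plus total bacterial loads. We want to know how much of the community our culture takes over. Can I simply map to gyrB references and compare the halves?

You need parE in that reference too, and you should add its reads to the species totals. Your primers amplify this paralogue alongside gyrB in Firmicutes. That happens during PCR, so the choice of sequencer does not remove it.

Mapping only to gyrB would flatter your culture. L. sakei would keep about 70% of its reads, whereas Leuconostoc would keep 10–40% and Carnobacterium 5–30%. As an arithmetic illustration, take equal read totals from L. sakei and a competitor whose reads are 90% parE. An even split becomes seven to one. Pairing will not rescue you, because the distortion depends on each half's composition.

Here is what to do.

1. Pull gyrB and parE out of multiple genomes for every species you expect. Cut them to the amplicon and tag them with gene and species.
2. Map against the whole set in one pass. Let the distances within and between species determine your thresholds. Members of one species can be only 94–95% identical at gyrB, so 98% may be too strict.
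3. Add each species' reads from the two genes and divide by the sample's total for both. Compare these proportions within batches. Don't halve them, as the sum does not tend to overestimate species that mainly yield parE.
4. Look at parE / (gyrB + parE) by species across samples. If it jumps around, check for low depth or misassigned reads.
5. Tally lineages one gene at a time, or your single culture strain may look like two.
6. Put a mock community through the same workflow, and run species-specific qPCR on a few pairs. Multiply your proportions by the total loads, regress against qPCR on log scales, and see whether any species has consistently offset residuals.

The shares above are approximate, so measure them under your own PCR conditions. Report the takeover as semiquantitative, since Leuconostoc can still be underrepresented.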